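A yeast geneticist would naturally assume that deleting the adhesion gene FLO11, which turns fluffy colonies smooth, reveals what smoothness does to gene expression. Many genes do change. Yet deleting a cell wall gene gives equally smooth colonies and changes few. The adhesin possibly feeds back on gene regulation as well as sticking cells together.

Enzymologists meet something similar with a membrane protease that raises the abundance of a partner protein. Mutate a catalytic residue and the effect vanishes, so cutting seems responsible. But that residue also helps bind and protect the uncut partner. In both cases, the experimenter aims at one function and hits two.

Now let us try a question about replication.

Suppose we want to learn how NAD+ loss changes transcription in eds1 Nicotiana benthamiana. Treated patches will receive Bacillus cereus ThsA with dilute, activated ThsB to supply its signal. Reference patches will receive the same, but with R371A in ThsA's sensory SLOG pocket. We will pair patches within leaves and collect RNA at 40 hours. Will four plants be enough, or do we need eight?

Before counting plants, look at how the reference is made. Like the deleted adhesin and the altered protease, the damaged pocket is trusted to lack one thing only. Those examples tell us to ask what else it lacks, though the answer has to come from ThsA itself. Its SLOG domain probably keeps the enzyme quiet as well as detecting the signal. In these leaves, R371A drains NAD+ by 40 hours and later kills, with no ThsB at all. We would be comparing two depleted tissues and missing the responses they share, however many plants we grew.

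So regard a supposedly signal-blind mutant as a possible gain of function, and run a pilot. Compare it, alone, with unstimulated wild type at similar protein levels, measuring NAD+ at 40 hours and death on days five to six. Include catalytically dead N112A and use that as the sequencing reference. Then choose your number of plants from the variation in the treated-versus-N112A comparison.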